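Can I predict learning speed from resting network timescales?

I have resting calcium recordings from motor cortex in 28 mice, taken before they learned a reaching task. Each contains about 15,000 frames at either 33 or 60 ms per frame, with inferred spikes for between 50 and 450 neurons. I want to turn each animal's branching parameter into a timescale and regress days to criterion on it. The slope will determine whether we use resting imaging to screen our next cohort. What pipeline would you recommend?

Estimate every mouse's branching parameter m from the same, sufficiently large number of neurons before you regress anything. Multistep regression withstands randomly missed spikes, but a fixed group of cells summed into slow frames can drive it low, severely under roughly 100 cells. With all neurons included, your predictor could partly be measuring imaging quality.

1. Set up the fit. Total the spikes per frame as A(t), obtain slopes r_k by regressing A(t+k) on A(t), and fit r_k = b·m^k. Use a common lag range spanning several autocorrelation times, τ = −Δt/ln(m), where Δt is the frame interval.

2. Screen for nonstationarity by also fitting an exponential with an offset and a straight line. Reject a recording if the offset more than halves the squared residual, the two τ values differ by more than twice the smaller, or the line beats the plain exponential. Keep a clearly decaying curve even if its mean r_k is not significantly positive.

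3. Refit many random subsets at several sizes per mouse, and plot m against size. If all the plots are flat, as can happen very near criticality, matching is unnecessary.

4. Without seeing the learning scores, choose one size where the plots level off, provisionally 125 or more. Exclude mice below it and report how they performed. Don't shrink everyone to 50, because the bias also depends on the true m.

5. Average m across draws at that size. Regard it as a probable lower bound, particularly if the plot is still rising.

6. Convert to τ using each mouse's own frame interval, and run your learning regression on that.

7. Rerun at other common sizes, including a lower one that brings excluded mice back. Confirm that shuffling time flattens r_k to about zero.

The thresholds come from one model and matching has not itself been tested, so adopt the screen only if the slope survives those reruns.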